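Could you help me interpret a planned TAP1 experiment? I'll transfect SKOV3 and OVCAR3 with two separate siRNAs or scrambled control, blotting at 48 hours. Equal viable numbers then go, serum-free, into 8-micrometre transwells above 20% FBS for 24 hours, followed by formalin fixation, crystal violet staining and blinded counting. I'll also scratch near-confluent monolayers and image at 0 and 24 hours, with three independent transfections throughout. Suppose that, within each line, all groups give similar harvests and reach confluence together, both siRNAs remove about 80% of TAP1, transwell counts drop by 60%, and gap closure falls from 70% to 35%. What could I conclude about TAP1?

You could conclude that TAP1 supports the migration of SKOV3 and OVCAR3 cells in culture, since removing most of it substantially impairs their movement, assuming the effects are consistent across your three transfections.

The main alternative to consider is that knockdown leaves you with fewer cells. A scratch closes partly through division, so slower growth or cell death can look like poor migration. For that to explain a halving of closure, though, the knockdown cultures would need a substantial growth or survival deficit, and yours give similar harvests and reach confluence together. You also load equal viable numbers into the transwells. Even if the controls doubled during those 24 hours and the knockdown cells stopped dividing altogether, counts would fall by only about 50%, and your cultures show nothing like such an arrest. Cell number therefore doesn't explain the result.

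The attribution to TAP1 is well supported too. Two different siRNA sequences are unlikely to share an off-target effect that produces the same phenotype, and the blot confirms that the protein is depleted when the assays begin. Knockdown ordinarily persists through the following day. Seeing the effect in both lines shows that it isn't a peculiarity of one.

The assays also complement each other. The transwell measures individual cells moving through pores towards serum, while the scratch measures a sheet advancing into open space without an imposed gradient. A drop in both points to a general reduction in motility. As the inserts have no matrix barrier, migration is the right term for what you have measured.

You could report that roughly 80% depletion of TAP1 reduced transwell migration by 60% and halved 24-hour gap closure in two ovarian cancer lines, without an evident effect on growth.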